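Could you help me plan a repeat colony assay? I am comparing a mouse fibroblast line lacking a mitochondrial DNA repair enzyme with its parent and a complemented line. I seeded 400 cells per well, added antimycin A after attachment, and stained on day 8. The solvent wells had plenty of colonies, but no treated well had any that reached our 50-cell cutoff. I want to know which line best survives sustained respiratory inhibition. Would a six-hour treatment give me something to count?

Keep the drug on and incubate longer. A cell that divides every three days needs about 17 days to reach 50 cells, so your endpoint would score it as dead. A six-hour treatment measures recovery after washout, which is a different property from the one you want.

1. Seed all three lines as before, with solvent controls on separate plates. Include an early treated set, a main treated set and several spares.
2. Let the cells attach without drug. Then add antimycin A, preferably at several concentrations, or matched solvent, and leave it on until fixation.
3. Leave the scoring plates undisturbed and inspect the spares at high magnification around day 8. Small groups of healthy cells that enlarge between inspections are survivors that need more time.
4. Fix the early treated set on day 8. Fix the solvent plates then too, before their colonies merge.
5. Follow the spares until the groups become countable colonies, then fix the main plates for all lines together. This timing matters most, because stopping early can make very different lines all read zero.
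6. Use methanol and crystal violet, and count every colony that meets your cutoff. For each line, percent survival is 100 × treated colonies / solvent colonies. Report both fixation days.
7. Retest survivors from an unfixed well. High survival with the same delay argues for tolerance across the population rather than rare resistant variants.
8. Run an unrelated drug for the same extended period to check specificity.

Plentiful early colonies suggest resistance, while colonies that appear only late suggest tolerance. Complementation may rescue only partly, since earlier mitochondrial DNA damage can persist.

Your cells may really have died, so let the spares decide. Late colonies also cannot distinguish slow division from a pause followed by regrowth as the drug decays.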